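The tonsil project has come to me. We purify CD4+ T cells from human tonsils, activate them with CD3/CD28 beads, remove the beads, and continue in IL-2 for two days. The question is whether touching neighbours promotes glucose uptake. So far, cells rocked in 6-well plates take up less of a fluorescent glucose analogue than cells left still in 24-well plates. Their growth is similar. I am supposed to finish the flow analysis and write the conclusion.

Writing "contact drives glucose uptake" now could credit contact for a difference in activation. Uptake rises with activation, and rocking can lower surface CD25 and ICAM-1 on previously stimulated cells even when IL-2 is present. Similar growth does not rule that out. The wider wells are another problem, since they can reduce contact without any motion.

I will repeat the culture from a single activated pool per donor, putting both arms in 6-well plates at the same volume and density. At the split and at 48 hours, I will record both markers' intensities over all live singlets, along with percent positive.

My key number is log2(rocked intensity / still intensity), calculated per donor and marker. I predict it will be below zero. Support for that prediction is limited and inconsistent between labs, and tonsil cells may behave differently, so I have to measure it.

I will also verify fewer clusters and equal viability. If the markers dim, my conclusion will name agitation, contact and activation together, and I will follow up with LFA-1 blockade in still wells.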